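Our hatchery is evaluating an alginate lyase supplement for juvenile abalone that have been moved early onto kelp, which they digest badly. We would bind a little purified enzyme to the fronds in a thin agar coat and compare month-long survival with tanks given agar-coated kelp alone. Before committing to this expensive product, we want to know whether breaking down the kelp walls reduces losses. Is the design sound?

It needs two more treatments, or you could end up paying enzyme prices for ordinary feed. Juveniles that extract little from kelp may survive better on even a small amount of protein they can graze off its surface.

Give one extra set of tanks heat-inactivated lyase and another the same mass of albumin, in identical agar. Verify that the heated material is inactive, the proteins stay on submerged fronds, and the active lyase works in the gut.

Allow for partial rescue in both sets. If you hope to lift survival from 50% to 90%, assume 70% for them. Resolving 50% from 70% with 80% power takes about 90 animals per treatment. Multiply by 1 + (m−1)ρ for m animals per tank and within-tank correlation ρ. This expectation is borrowed from limited insect work, so check it in a few tanks first.

Analyse deaths with a Cox model that allows for tank. Buy the lyase if it usefully outperforms its heated counterpart. If albumin improves on plain agar just as much, a cheap protein may suffice.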